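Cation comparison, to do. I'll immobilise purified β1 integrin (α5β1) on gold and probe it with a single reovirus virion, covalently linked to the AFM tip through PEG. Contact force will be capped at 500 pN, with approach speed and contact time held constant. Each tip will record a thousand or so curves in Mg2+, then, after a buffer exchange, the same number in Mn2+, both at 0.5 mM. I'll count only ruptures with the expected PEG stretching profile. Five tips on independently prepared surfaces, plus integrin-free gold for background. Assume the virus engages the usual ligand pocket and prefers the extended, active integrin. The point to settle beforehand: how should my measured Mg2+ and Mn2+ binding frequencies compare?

If I imagine getting this wrong despite clean gold controls and good PEG profiles, my first suspect is the order. Manganese always comes second, so a damaged or lost virion would lower its apparent binding, and neither check would reveal that. How much wear would I need? If manganese doubled the true frequency, I would have to lose about half the tip's activity between blocks to erase the difference, and do so on most of five tips. With covalent attachment, a 500 pN cap and receptor bonds that break well before covalent ones, a couple of thousand curves is a modest load. An occasional tip may fail, but consistent loss on that scale seems unlikely. Wear would also shrink the expected increase, so it could not manufacture one. I can look for decline within each block and return to magnesium after an EDTA wash.

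My other suspect is the integrin's ability to respond. Immobilisation could trap some molecules, or leftover magnesium could compete after the exchange. But trapping would have to affect nearly all accessible integrins to abolish the response, and manganese binds the metal sites more tightly than magnesium, so a small carryover should hardly matter. Magnesium alone supports some binding but generally activates α5β1 less fully, leaving room for an increase.

I therefore expect a higher specific binding frequency in Mn2+ than in Mg2+, with both above integrin-free gold. Manganese favours the extended, high-affinity state that the virus prefers. The exact ratio depends on surface density and contact time, but the direction should survive this measurement order.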